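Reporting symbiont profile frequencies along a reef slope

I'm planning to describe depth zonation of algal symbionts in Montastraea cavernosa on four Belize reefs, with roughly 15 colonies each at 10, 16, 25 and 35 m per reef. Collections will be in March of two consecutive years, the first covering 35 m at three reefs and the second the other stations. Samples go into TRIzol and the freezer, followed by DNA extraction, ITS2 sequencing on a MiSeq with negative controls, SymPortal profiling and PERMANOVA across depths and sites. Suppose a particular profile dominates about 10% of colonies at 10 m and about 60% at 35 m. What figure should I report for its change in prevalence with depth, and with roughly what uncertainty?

If this figure turned out wrong despite clean negative controls, I would look first at the collection schedule. Three of the four deep stations are sampled a year before everything else, so a change between years could pass for a depth effect. To explain the result, though, about half the colonies would have to change their dominant profile within a year. Adult Montastraea cavernosa generally keep stable symbiont associations, and both collections are in March, so that seems unlikely without major intervening bleaching. The fourth reef, sampled entirely in the second year, provides a direct check, as does the trend from 10 to 25 m.

The older samples also spend longer in TRIzol. That could reduce DNA yield, but it is hard to see frozen storage turning one dominant ITS2 profile into another, particularly if all samples are extracted and profiled together.

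What affects the number more is that colonies share reefs. With about 60 colonies at each depth, the binomial standard error of the difference is about 7.4 percentage points, giving a 95% margin of about 15. Variation in the depth effect among only four reefs could widen that.

I would report an increase of about 50 percentage points, from 10% at 10 m to 60% at 35 m, with a 95% interval of roughly 35 to 65 points if the reefs agree, or perhaps 25 to 75 if they differ appreciably. I would take the final interval from a binomial model accounting for reef, since PERMANOVA does not supply it, and show the four reef-level differences.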